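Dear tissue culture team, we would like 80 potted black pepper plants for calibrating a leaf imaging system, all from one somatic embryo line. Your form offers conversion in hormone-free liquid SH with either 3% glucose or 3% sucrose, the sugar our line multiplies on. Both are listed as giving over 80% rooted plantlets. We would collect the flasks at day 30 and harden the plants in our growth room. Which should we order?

Differences between genotypes would normally be the concern for a calibration, but your single line takes care of that. What matters more is that our listed figure is taken a stage before the outcome you need. Options can look similar at that point and then diverge once more is asked of them. Zinc-finger proteins from different expression systems, for example, can all show the right band yet differ greatly in whether they reveal a DNA-binding motif, with no known explanation.

Our rooting percentage is like that band, and makes sucrose look nearly as good as glucose. Order 80 sucrose plantlets, however, and you could end up with about 40 plants. Their taproots are weak, and around half die even with an extra rooting passage on charcoal.

Please order the glucose. In black pepper it gives thick, branched taproots and about 99% survival after direct potting in a controlled room. We will use 30 g/L in place of all sucrose, for conversion only. On collection, pot the thick-rooted plantlets into equal parts sand and potting soil, and keep them under moistened clear bags for 15 days at about 25°C.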